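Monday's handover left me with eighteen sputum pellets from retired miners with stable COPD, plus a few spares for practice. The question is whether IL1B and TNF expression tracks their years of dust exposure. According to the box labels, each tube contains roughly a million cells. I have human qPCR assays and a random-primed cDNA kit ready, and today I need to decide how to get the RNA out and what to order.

I should vortex each pellet with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes in lysis buffer, before removing DNA. Simply homogenising the miners' cells would probably leave the accompanying bacteria whole, and a gDNA eliminator cannot bind DNA still enclosed in them. It would turn up in my eluate, overstate the concentration and perhaps compete in the cDNA reaction. Digesting it away could take round after round of DNase, at the expense of RNA quality.

So I will order the beads and an RNeasy Plus Mini kit. Each tube gets 350–600 µL of RLT Plus, enough to cover what the beads retain. After vortexing, I will spin for 1 minute at 12,000 × g, send the supernatant through the eliminator and recover RNA from the flow-through, skipping DNase.

Support for this is still slim, so the spares go first, halved and extracted with and without beads. Once a water-only reaction shows my polymerase is clean, I will run universal bacterial PCR on the untranscribed RNA. No band means clearance.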